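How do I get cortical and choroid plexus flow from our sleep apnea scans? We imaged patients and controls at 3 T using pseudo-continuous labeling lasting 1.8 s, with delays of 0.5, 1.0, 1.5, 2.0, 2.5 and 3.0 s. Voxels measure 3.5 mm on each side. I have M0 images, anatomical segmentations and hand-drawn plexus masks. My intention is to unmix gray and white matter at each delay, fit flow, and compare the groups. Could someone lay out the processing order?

Give cerebrospinal fluid (CSF) its own column when you unmix the signal. Labeled water crosses into CSF around both structures and decays slowly there. Fitting only gray matter (GM) and white matter (WM) pushes cortical signal up by something like 10% and plexus signal by 30%, approaching 40% with long labels and delays. Unequal CSF volumes could then bias your group comparison.

1. Transform the GM, WM and CSF fractions into perfusion space. Use your masks to verify that the plexus counts as GM.

2. Fit every voxel with the Buxton model plus the arterial term 2·α·M0b·aBV·exp(−ATT/T1b), active from arrival time ATT until ATT + 1.8 s. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1. Subtract the fitted arterial term.

3. At all six delays, find the least-squares solution of ΔM_i = pGM_i·mGM + pWM_i·mWM + pCSF_i·mCSF over a sliding 5×5 in-plane kernel. The p values are voxel i's fractions, and the m values are pure compartment signals. Disregard mCSF in kernels with little fluid, where it is unstable.

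4. Fit the kinetic model to mGM over time. For the plexus, use a region that also covers neighboring CSF. If you model the plexus separately, retain the CSF column.

5. Repeat without CSF. Drop voxels above 30% WM, and plot the relative difference by delay and in 10% bins of GM fraction. Adding CSF should lower values mainly near ventricles and sulci, with little change above 90% GM.

Do not compare mCSF between groups as a marker of blood–CSF exchange. Arteries contaminate it despite subtraction or masking. An early peak and quick fall give them away, because real CSF signal builds gradually. Exchange measurements need echo times around 1.3–1.8 s.

Step 5 matters because only simplified simulations demonstrate improved accuracy. The human percentages partly reflect arterial signal and may differ in patients.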